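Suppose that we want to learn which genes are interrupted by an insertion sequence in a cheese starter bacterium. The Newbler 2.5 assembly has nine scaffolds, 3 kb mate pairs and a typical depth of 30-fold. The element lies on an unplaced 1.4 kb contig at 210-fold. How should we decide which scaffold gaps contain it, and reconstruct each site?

Any placement method needs a rule for acceptance, and here one sequence must pass it in several different surroundings. A rule modelled on the perfect match will discard real cases that are imperfect for reasons of their own. Maize geneticists meet this when they require a fertility-restoring mutation in every fertile descendant: some plants carry new restorers, and the correct gene is struck off.

The depth ratio indicates about seven copies collapsed into one contig. Newbler often continues such a contig into the flank of just one copy. Demanding end-to-end overlaps could then reject most of the true sites, and we would undercount the interrupted genes. Simple concatenation would duplicate the overlaps and paste in foreign sequence.

The solution is to accept local overlaps and trim afterwards. Search the gap-facing 1,000 bases of every flank against all contigs with BLASTN, on both strands. Start with identity above 95% and an E-value below 1e-10, judged on the aligned segment alone. Keep correctly oriented hits that reach into the gap, and inspect unaligned tips for matches to other flanks. At each site, remove the repeat's disagreeing tips, keep the unique flanks, and only then build the consensus, counting overlaps once.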